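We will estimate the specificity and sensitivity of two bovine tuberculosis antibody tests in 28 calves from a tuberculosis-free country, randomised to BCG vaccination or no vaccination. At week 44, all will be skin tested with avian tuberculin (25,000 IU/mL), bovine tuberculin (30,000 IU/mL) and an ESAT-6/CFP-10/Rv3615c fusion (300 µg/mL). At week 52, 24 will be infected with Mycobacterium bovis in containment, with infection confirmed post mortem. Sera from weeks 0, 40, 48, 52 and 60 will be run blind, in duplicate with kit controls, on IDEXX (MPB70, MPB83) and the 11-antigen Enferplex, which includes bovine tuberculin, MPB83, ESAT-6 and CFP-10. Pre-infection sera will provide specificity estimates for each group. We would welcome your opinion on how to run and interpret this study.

The week 44 skin test injects antigens that these assays detect: bovine tuberculin contains MPB70 and MPB83, and the fusion supplies ESAT-6 and CFP-10. Naive calves may respond little, but BCG-primed calves can mount a recall antibody response within weeks. False positives at weeks 48 and 52 are therefore a real prospect, especially in vaccinates, and pooling pre-infection sera would confuse vaccination with boosting. Week 60 sensitivity may also reflect this priming. Ideally, randomise some calves in each group to no skin test, although numbers are tight. Estimate each group's specificity from week 40, with week 0 as baseline, and report weeks 48 and 52 separately as specificity after skin testing.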